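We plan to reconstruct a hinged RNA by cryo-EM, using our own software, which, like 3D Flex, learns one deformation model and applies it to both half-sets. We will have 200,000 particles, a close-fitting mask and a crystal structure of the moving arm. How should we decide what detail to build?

Your halves won't be fully independent, and results that share a processing step can share its mistakes. In bacteriophage sequencing, read edges and coverage can indicate the same wrong genome end, because both come from a library that, for unknown reasons, misses the tip.

Your deformation model could likewise make noise reproducible, inviting you to overbuild. In 3D Flex, false high-resolution correlation can appear between unmasked half-maps while tightly masked ones look fine, probably through overfitted background. For your software, that is only a suspicion.

To test it, compare unmasked Fourier shell correlation curves, out to Nyquist, from your method and a conventional focused refinement. If yours alone shows a late bump or plateau, reserve your map for docking the arm, filtered much coarser than the onset, and refine the complete RNA against the focused map.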